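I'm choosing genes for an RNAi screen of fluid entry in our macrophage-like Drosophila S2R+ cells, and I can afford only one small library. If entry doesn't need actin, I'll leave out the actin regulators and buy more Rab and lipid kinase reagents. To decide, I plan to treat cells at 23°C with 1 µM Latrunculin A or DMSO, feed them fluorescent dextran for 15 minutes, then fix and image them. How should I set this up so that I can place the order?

Add a 1-minute pulse before you drop any genes. These cells recycle fluid rapidly, and latrunculin inhibits exit as well as entry. Retained dextran offsets the loss of uptake, so entry can fall by more than half while a longer pulse looks normal.

1. Use a pH-insensitive dextran at 1–2 mg/mL, and hold total drug exposure at 30 minutes. Pretreat for 29 minutes before the 1-minute pulse and for 15 minutes before the 15-minute pulse, keeping the drug present throughout. Time the DMSO dishes identically.
2. Wash, fix and image the cells, and subtract the signal of cells given dextran on ice.
3. Divide treated signal by control signal at each pulse length.
4. If an early deficit fades, measure efflux. A workable way is to load for 2 hours, chase without dextran in drug or DMSO for increasing times, and quantify what remains. Slowed exit may not explain all the recovery, since the longer pulse also follows less pretreatment.

If the 1-minute ratio is clearly below one, order the actin regulators, whatever the 15-minute dishes show.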